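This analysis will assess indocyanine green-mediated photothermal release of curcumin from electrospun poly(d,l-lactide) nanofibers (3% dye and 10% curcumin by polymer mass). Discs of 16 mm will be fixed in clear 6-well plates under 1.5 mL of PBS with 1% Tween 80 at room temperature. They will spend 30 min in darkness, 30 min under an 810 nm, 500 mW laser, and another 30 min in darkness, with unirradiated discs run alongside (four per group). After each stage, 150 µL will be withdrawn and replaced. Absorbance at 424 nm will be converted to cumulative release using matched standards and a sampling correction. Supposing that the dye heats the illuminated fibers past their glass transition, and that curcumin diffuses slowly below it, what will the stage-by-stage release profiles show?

Indocyanine green converts 810 nm light into heat within the fibers, and above the glass transition, mobile polymer chains let curcumin diffuse much faster. Direct laser warming cannot plausibly mimic this, because the polymer and curcumin barely absorb at 810 nm, and the roughly 1.6 mm of buffer absorbs only about 2 mW.

Both groups should therefore show a similar, small release of surface curcumin in the first 30 minutes. Cumulative release will then rise sharply in the irradiated discs while the controls creep upward. In the final dark stage, the fibers will cool quickly and release will slow again, leaving a stepped profile that stays above the controls.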